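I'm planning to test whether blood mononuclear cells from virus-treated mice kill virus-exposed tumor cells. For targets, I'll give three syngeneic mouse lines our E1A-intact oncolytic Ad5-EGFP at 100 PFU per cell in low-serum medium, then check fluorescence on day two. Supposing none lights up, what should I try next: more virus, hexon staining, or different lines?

Before choosing, notice that all three options judge whether the virus got in by events well beyond entry. A test with additional requirements stays silent whenever one of them fails, even though the thing you care about has happened. In kidney chips, some compounds kill cells without raising the injury marker KIM-1 in the outflow, possibly because they hinder its shedding from the cell surface.

Your equivalent of that release step is the infection's progress past early gene expression. Mouse cells can stall there, showing no EGFP, hexon or viral killing even at very high doses, so you could end up replacing perfectly good targets. Such cells can still make E1A, increase MHC I and CD80, and form treatment-responsive tumors, though this is established for just one melanoma line.

Try an E1A blot next. Use 0, 10, 100 and 1,000 PFU per cell, harvest at 24 and 48 hours, and include permissive human cells and a sample washed immediately after inoculation. Replace a line only if the top dose gives no E1A while the human cells do. Take any line with newly made E1A into your killing assay, without sorting for green cells.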